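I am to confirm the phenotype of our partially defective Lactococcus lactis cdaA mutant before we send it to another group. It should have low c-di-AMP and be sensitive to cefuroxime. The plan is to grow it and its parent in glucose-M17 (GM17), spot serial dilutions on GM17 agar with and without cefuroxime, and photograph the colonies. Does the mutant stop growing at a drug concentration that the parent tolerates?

Do I need a different medium? With this kind of mutant, it matters when the readout is lysis in pure water. Cells grown with added NaCl lyse less, even after washing, so they look sturdier than they should. For that job I would grow both strains in unsalted glucose-yeast extract broth.

But my readout is colony growth on antibiotic plates, and there is no water shock anywhere in the plan. Cefuroxime sensitivity shows plainly on GM17 agar, so our normal medium is the right one.

I'll grow both strains in GM17 at 30°C without shaking, match their optical densities, and make tenfold dilutions in our usual diluent. Equal volumes of each series will go side by side on every plate. The drug-free plate will tell me whether I spotted similar numbers of viable cells, so that I don't mistake a thin inoculum for sensitivity. Then I'll compare the last dilution at which each strain grows on cefuroxime.

I'll pour the GM17 plates today and start both cultures this evening.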